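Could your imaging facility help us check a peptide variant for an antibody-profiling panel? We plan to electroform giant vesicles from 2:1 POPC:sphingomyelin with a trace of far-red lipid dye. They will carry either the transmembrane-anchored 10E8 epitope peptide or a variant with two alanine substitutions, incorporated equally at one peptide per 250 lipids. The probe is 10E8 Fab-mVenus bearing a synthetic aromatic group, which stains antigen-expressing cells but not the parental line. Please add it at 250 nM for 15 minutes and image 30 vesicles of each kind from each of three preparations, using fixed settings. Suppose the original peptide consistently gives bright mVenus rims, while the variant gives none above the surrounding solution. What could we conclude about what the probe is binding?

The two kinds of vesicle share their lipids, dye and peptide loading, and they meet the same probe under the same settings. One develops bright rims and the other does not, across three preparations. That consistency makes an odd batch an unlikely explanation.

The first suspect is the aromatic group, which could draw the Fab into a membrane, especially as 10E8 normally binds close to lipid. But the variant vesicles offer the same lipid surface. If that attraction alone produced rims at 250 nM, they would glow too. Bleed-through from the far-red dye and general stickiness of mVenus fail for the same reason.

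Could the substitutions change something beyond the antibody's contact site? Missing peptide is excluded by the equal incorporation you specify. The original peptide might disturb lipid packing in a way that attracts the aromatic group, but at one peptide per 250 lipids, in a largely fluid membrane, that is a strained explanation for such a sharp contrast. Simple sticking between that group and peptide side chains should be weak at this concentration. The probe's selectivity for antigen-expressing cells also favours ordinary recognition.

The alanines could, however, alter the epitope's helix or its depth in the membrane. Losing the signal therefore would not prove that the Fab touches those two residues directly. Nor would dark rims show that lipid contributes nothing, since a membrane contact too weak to hold the probe alone can still strengthen peptide binding. Free probe in solution could also conceal faint binding to the variant. None of these limits undermines the comparison you need for the panel.

I would conclude that the probe recognises the membrane-anchored 10E8 epitope, and that the substitutions reduce binding below detection under these conditions. Given the result you describe, I would be quite confident in that reading, and would use the variant as the negative control for this probe without adding further vesicle experiments.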